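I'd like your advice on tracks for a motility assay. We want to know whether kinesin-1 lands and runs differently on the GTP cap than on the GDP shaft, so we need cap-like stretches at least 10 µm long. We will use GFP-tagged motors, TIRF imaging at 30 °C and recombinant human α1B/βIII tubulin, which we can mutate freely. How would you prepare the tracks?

Stretching a fleeting state over a long filament means building it from thousands of modified subunits. If all are modified alike, their small peculiarities probably compound through the contacts between them, and anything that binds the filament meets those peculiarities along with the state you intended.

Here you need to block hydrolysis, and most people would reach for αE254Q as the least disruptive way. But pure Q tracks curve, often have 12 protofilaments, and show only half the lattice expansion of the best cap mimic. If your motor senses spacing, you could underestimate its preference. If it senses curvature or tube architecture, you could credit GTP with an effect of the mutation. Pure αE254N has its own faults, growing slowly and binding EB3 in bright and dim segments.

I would copolymerize the two, as neither is faithful alone. Begin at 8 µM N plus 2 µM Q in 1 mM GTP, and keep Q in the minority: 5–10% is enough to remove the segments, while over 30% brings curved, discontinuous growth. In pilot chambers with 40 nM fluorescent EB3, find the proportion that elongates from seeds at the speed of your recombinant wild type and gives straight, uniformly lit tracks. Next, make sure that nucleation and persistence length also resemble wild type, and that most tubes have 13 protofilaments in glycerol-free buffer. Grow your motility tracks at that ratio, leaving out the EB3.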